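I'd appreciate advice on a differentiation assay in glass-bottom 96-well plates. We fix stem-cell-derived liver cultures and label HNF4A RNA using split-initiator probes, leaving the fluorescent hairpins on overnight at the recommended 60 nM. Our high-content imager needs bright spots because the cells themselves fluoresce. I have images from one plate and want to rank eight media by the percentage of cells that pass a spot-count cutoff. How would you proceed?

The routine choice would be to threshold the plate you have, but overnight HCR at 60 nM may add spots unrelated to HNF4A, making undifferentiated cells look converted. Spare hairpins probably cling to the sample or polymerize unprompted. Since your imager needs bright objects, tune the dose before sacrificing incubation time.

Devote a plate to 6, 20 and 60 nM of each hairpin. Include known positive cells and wells without probes at every dose, plus hairpin-free wells to gauge the cells' own fluorescence. For 1 mL at 6 nM, you need 2 µL of each of the two 3 µM stocks and 996 µL of amplification buffer. Heat the stocks apart for 90 seconds at 95 °C and let them cool for 30 minutes before mixing. Amplify for 12 to 16 hours at room temperature under foil.

Rank your media using the smallest dose that maintains detection of the positive cells. Cultured cells have been stained successfully at 6 nM, but the gain over 60 nM is only reported by one laboratory, so let your control wells show how much it helps.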